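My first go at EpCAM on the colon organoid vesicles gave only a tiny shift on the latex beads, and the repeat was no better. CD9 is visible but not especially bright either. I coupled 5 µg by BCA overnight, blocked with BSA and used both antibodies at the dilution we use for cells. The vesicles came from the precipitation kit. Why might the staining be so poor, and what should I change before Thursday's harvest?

Most likely, very little of your 5 µg was vesicles. Precipitation kits also bring down medium proteins and Matrigel or BME, which inflate the BCA and compete for the latex. Weak CD9 alongside weak EpCAM fits that, since colon organoid vesicles should carry both.

For Thursday, I'd switch to size exclusion. Pool as much medium as you can, ideally 10 to 20 ml, without disturbing the domes. Spin at 300 × g for 5 minutes and 2,000 × g for 15, concentrate to 0.5 ml on a 100 kDa filter, and load a qEV or 10 ml Sepharose CL-2B column. Pool the early vesicle fractions, ahead of the bulk protein. Process medium from organoid-free domes alongside as your blank. Without a column, pellet at 100,000 × g for 70 to 90 minutes and wash once in PBS. Expect a much lower BCA reading, and load by starting medium volume if it's unmeasurable.

The next possibility is too many beads, which spreads the signal thinly. Try your usual number and a tenth of it with the same vesicle input, keeping the overnight coupling and BSA block. Low-binding tubes help you keep that smaller pellet through the washes.

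The antibodies are less likely to be at fault, but you can check before Thursday by staining dissociated organoids, which should be very bright for EpCAM. If they aren't, change to another clone against the extracellular domain. Use PE or APC conjugates, and try half, the same and double your cell concentration on beads, with matched isotypes.

On the day, put a little medium through the kit too, and compare equal starting volumes. If both markers improve after the column, purity was the problem. If they remain dim, capture overnight on anti-CD9 or anti-CD63 magnetic beads and detect EpCAM, which also works with fairly dirty samples. Save some of the prep for an EpCAM and CD9 western, to distinguish low yield from poor detection.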